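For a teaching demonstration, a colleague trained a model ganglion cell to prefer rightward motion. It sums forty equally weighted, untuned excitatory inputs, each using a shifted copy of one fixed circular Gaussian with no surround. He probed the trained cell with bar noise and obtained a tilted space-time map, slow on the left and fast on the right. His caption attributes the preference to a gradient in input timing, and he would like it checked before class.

His reading is right, and the map of the summed output is adequate.

Such a map can mislead when overlapping inputs differ in receptive field size, orientation or surround. Those differences can create direction selectivity while being hidden by summation. Here, however, every input uses the same fixed circular profile without a surround. The weights are equal and there is no inhibition, so timing is the only thing training could have varied. Mapping forty inputs separately would uncover no hidden spatial mechanism.

He can finish the usual analysis as follows.

1. Confirm the preference with bars moving in evenly spaced directions. Calculate ΣR(θ)cos(θ)/ΣR(θ), where R is the peak response and θ is the angle from rightward.

2. Present independent black or white vertical bars, narrow enough to sample the field at many positions. Choose an update interval between 20 and 200 ms from a pilot run, and continue until the two halves of the data yield matching maps.

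3. Average the output following bar onset at each position in 20 ms bins, keeping track of contrast sign.

4. Measure time to peak and duration at each position, and plot them from left to right. Rightward motion should meet slow inputs first and fast inputs last, bringing their peaks together. His tilt has this sign.

5. Use the map to predict responses to fresh moving bars at several speeds.

6. Give all inputs the same time course and recalculate the index. It should drop to around zero, which would also make a useful classroom demonstration.

The caption can stay as written.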